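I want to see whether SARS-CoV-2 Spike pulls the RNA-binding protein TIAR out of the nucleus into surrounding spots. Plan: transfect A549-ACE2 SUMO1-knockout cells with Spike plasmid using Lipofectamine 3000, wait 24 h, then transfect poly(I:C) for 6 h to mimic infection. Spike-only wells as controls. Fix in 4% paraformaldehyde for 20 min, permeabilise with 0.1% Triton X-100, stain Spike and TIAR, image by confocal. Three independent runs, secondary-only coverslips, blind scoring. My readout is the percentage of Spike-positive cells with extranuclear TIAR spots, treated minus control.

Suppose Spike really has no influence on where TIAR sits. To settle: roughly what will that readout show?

The obvious expectation is a difference near zero, since Spike does nothing to TIAR and both groups express it.

But the wells differ in poly(I:C), so zero requires that poly(I:C) also leave TIAR alone. It won't. Cytoplasmic double-stranded RNA activates PKR, which phosphorylates eIF2α and stalls translation, and TIAR is a core component of the cytoplasmic stress granules that follow. A549 cells respond well within 6 h, and losing SUMO1 is unlikely to abolish that. Plasmid transfection may cause a few granules, but both groups share that background. Blinding, repeats and secondary-only coverslips won't expose the problem, because the spots are real.

Testing Spike requires empty-vector or irrelevant-protein wells, with and without poly(I:C), and a marker to identify transfected cells. Spike should then be compared with vector under the same treatment, measuring nuclear TIAR intensity too.

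As planned, the readout will be clearly positive, roughly tens of percentage points depending on delivery, and it will come from poly(I:C) alone.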